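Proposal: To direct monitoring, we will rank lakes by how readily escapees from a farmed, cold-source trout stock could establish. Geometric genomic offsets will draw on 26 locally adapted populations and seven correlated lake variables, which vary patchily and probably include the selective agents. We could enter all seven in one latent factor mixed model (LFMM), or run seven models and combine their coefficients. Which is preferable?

Review: The choice turns on the overlap among predictors, given so small a sample. Estimating overlapping effects simultaneously avoids counting anything twice, but makes each estimate more variable. Estimating them singly gives biased but steadier values. Either error can dominate.

With 26 populations, the first option would probably add spurious mismatch to some lakes. Because a high offset reads as low establishment risk, vulnerable lakes could go unwatched. Theory alone doesn't settle the trade, but for patchy environments with the drivers measured, simulation favours separate fits, and the joint fit can trail even raw environmental distance. Neither finding is validated in trout.

Please adopt the second option and specify how you will combine the models. Standardize each variable, fit its LFMM, and place its effects in one column of a matrix B covering all L SNPs. Calculate dᵀBᵀBd/L from the differences d between the stock's native lake and each candidate. Don't add up seven offsets, which loses the off-diagonal terms. Monitor the lowest scorers, along with any lakes that join them when single populations are removed.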